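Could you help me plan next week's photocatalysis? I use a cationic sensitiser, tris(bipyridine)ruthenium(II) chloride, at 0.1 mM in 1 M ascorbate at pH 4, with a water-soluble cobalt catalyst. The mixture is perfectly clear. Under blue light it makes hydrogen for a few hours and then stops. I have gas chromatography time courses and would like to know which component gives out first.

Your ruthenium complex has a long-lived excited state as a dissolved ion, so a clear solution is just what you want. Ascorbate's ability to dissolve dyes is a problem for flexible emitters that must aggregate to become reactive. Yours needs no assembly step.

Do the usual rescue experiment. Run matched vials until hydrogen stops, then add fresh sensitiser, fresh catalyst, both, or plain medium, all degassed. Resume illumination and compare rates. The addition that restores production identifies what failed; if only the combination works, both have degraded. Check the sensitiser's absorption spectrum before and after.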